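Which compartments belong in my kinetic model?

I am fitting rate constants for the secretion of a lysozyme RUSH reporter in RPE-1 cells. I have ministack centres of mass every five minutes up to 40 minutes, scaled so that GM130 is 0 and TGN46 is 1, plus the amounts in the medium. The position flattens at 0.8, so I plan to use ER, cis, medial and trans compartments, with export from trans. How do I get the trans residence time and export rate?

You can't get either reliably yet, because your data don't establish the last compartment. Your observable is Σfᵢxᵢ, each fraction multiplied by its position and summed. Everything sitting at 0.8 gives the same number as 20% at the cis face plus 80% in the trans-Golgi network (TGN). RUSH cargo keeps arriving from the ER, which probably maintains such a mixture. Your model could fit well while assigning time spent in the TGN to the trans cisterna.

I would settle the route first.

1. Most importantly, collect data to at least 60 minutes. Stop when the ER has emptied but you can still measure the Golgi. Cycloheximide helps, though the existing pool still needs time to leave.

2. Image galactosyltransferase with your two markers. Cargo that matches it and later overtakes it is moving beyond the trans cisterna. Check widths in individual stacks too, since broadening hints at multiple pools. Extra averaging won't help.

3. Get immunogold EM from the flat part of the curve. Use GM130 for orientation and recognise the TGN by its tubules and vesicles beyond the final cisterna. Calculate the percentage of gold per cisterna and TGN over more than 15 stacks. This estimates the fractions your mean conceals.

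4. Give the reporter a furin site that produces an obvious band shift, and blot cells and medium through the chase. Predominantly full-length protein inside and only cleaved protein outside favours TGN transit, although furin is also present in later compartments. Full-length protein outside may come from bypass, inefficient cutting or lysed cells.

If late images, EM and cleavage agree, add a TGN compartment. Keep ER influx in the model, and fit its predicted Σfᵢxᵢ together with the gold fractions and secretion data.

Experience varies among labs and the evidence is mostly from HeLa, so confirm this in RPE-1 before quoting any rates.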